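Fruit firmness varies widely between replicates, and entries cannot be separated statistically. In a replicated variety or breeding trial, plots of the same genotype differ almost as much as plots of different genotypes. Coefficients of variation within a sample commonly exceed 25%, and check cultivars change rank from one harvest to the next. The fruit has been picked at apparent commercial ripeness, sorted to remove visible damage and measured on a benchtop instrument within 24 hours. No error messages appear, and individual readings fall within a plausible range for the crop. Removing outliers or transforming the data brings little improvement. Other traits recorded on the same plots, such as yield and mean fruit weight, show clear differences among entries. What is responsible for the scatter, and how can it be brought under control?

The likeliest cause is uneven ripeness. Fruit softens quickly while looking much the same, so a commercially ripe sample can span several days of development. Clear all ripe fruit two or three days before sampling soft fruit, then pick to a narrow colour standard. For tree fruit, use starch or chlorophyll readings and a fixed canopy position.

Three other sources are worth checking, in this order:

- Temperature and water loss can shift firmness considerably within 24 hours. Pick early, keep samples covered, and test at one temperature after a fixed delay, block by block.
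- Fruit size and presentation affect the force. Use a consistent size class, orientation, probe, speed and depth.
- Operators or the instrument may drift. Test a rubber reference each session and keep one operator per block.

To separate these, take a firm and a soft check and compare 30 routinely picked fruit of each with 30 closely matched for maturity, ideally tagged at first colour. Test them together at one temperature. If matching shrinks the scatter, ripeness is responsible. Otherwise, plot existing residuals against test time, fruit weight and operator.

Some variation between fruit will remain, but with a 25% CV, 25 fruit give a plot mean with about 5% sampling error. Repeat over three harvests and fit harvest and genotype by harvest effects. If plots still disagree, check irrigation and crop load, and add replicates.

If the crop is strawberry and you use non-destructive compression, the test itself may blur genetic differences. Try a penetrometer or trained assessors' separate 1 to 9 hand scores for skin and flesh alongside it, and compare heritabilities.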